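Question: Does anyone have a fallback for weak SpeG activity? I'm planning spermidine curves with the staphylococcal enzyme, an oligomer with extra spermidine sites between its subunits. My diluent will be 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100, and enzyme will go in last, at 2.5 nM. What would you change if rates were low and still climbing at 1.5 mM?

Best answer: People will suggest that dilute protein sticks to plastic, but your Triton already guards against that.

Look at what the diluent lacks. Where a substrate also has a structural role, withholding it may leave the catalyst in a sluggish form that persists into the assay. Spermidine probably has such a role in SpeG. Your procedure can make turnover tens of times lower and half-saturation tens of times higher, so a good substrate would look poor.

Keep spermidine with the enzyme at every stage. Use 4 mM when diluting to 100 µg/mL, and 0.4 mM in a 100 nM working stock. Dilute twentyfold into twice each test concentration, remembering the extra 10 µM final. Pre-incubate, extending the wait until rates stop changing, then add an equal volume of 2 mM acetyl-CoA. Include matched unprimed wells, since other conditions also affect rates. Look for half-saturation near 60–70 µM, but expect a Hill coefficient near 2 with spermidine even after priming.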